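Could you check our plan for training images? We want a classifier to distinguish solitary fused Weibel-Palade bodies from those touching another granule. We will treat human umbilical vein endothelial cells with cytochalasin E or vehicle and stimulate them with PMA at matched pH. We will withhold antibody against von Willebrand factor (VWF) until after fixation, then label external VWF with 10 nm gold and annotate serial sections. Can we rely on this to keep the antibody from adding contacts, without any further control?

Yes. Labelling after fixation removes the antibody-dependent increase, and you do not need an extra control to establish that. The increase occurs when these cells are stimulated with cytochalasin E and anti-VWF antibody both present, which brings contacts from about a tenth of fused granules to about half. Your living cells never meet that combination.

Keep the preparation as written. Have annotators work blind to treatment, trace each gold-labelled granule through adjacent sections, and mark it as solitary or touching. Use those class names, because the images record contact and do not demonstrate fusion between granules. Granules that have already emptied may be missed, so describe the dataset as covering VWF-labelled sites.

Expect the touching class to be a small minority in both groups, since cytochalasin E alone does not enlarge it. If you need more examples, image more cells. Borrowing drug-treated images made with antibody in the medium could teach the classifier a false link between actin disruption and contacts.

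Go ahead and build the training set with your current protocol.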